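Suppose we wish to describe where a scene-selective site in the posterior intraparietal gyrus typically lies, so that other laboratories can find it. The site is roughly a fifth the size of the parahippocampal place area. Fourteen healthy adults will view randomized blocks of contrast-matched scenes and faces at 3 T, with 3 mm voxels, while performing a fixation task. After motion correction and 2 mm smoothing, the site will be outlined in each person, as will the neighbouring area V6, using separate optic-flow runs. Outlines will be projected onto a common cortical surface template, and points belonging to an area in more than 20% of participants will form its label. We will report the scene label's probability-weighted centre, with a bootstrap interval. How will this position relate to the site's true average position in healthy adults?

The reported centre is essentially an average of individual positions, so we need to ask whether anything would push it consistently in one direction.

Anatomical variation might seem likely to erase so small a site or blend it with V6. That could happen if we averaged the responses first and looked for the site afterwards. Here each area is outlined in each person, from its own runs, before any pooling. The two group labels may overlap on the template, but V6 outlines contribute nothing to the scene label's centre.

The outlines must still overlap enough to form a label, which requires only three of the 14 participants at a given point. As a rough illustration, a patch 10 mm across whose position varies with a standard deviation of 5 mm along each axis would give a peak overlap of about 40%, comfortably above the cutoff. Scatter lowers and broadens the probability map, and the threshold trims its edges, but with roughly symmetric scatter neither moves its middle much. Light smoothing similarly widens outlines without appreciably displacing them.

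What remains is mainly sampling error. The same scatter would give a standard error of roughly 1.3 mm per axis, which bootstrapping over participants will reflect.

The reported position should therefore be a good, approximately unbiased estimate of the true average position on that template, probably within a few millimetres, and other laboratories can use it to find the site.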